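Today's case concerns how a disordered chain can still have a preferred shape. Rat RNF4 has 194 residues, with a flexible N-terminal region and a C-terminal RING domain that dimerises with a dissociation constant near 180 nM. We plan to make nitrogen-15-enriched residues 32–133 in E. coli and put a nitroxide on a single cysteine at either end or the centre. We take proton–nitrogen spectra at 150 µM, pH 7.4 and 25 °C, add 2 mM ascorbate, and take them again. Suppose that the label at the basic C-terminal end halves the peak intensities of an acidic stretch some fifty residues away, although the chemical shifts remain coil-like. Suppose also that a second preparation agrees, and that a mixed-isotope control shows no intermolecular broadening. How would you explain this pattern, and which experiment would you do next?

We would conclude that the chain transiently folds back, bringing its basic end near the acidic stretch, and we would next repeat the measurements at increasing salt concentrations.

A nitroxide appreciably broadens amide signals within roughly 2 nm, whereas sites fifty residues apart in a random coil are typically separated by roughly 5 nm. Because the effect varies as the inverse sixth power of distance, a small population of close approaches can halve a peak. Chemical shifts mainly report average local structure, so they can remain coil-like. We might suspect contact between molecules at 150 µM, but this fragment lacks the dimerising RING domain, and the mixed-isotope control places the effect within one chain.

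The opposite charges suggest electrostatic attraction. We would compare paramagnetic and reduced spectra at, for example, 50, 150 and 500 mM NaCl, taking the intensity ratio at each concentration. If charge drives the contact, screening should raise the acidic stretch's ratio from 0.5 towards one.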